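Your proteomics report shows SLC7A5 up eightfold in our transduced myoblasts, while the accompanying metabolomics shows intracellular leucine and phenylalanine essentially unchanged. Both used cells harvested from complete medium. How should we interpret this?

The two results are compatible, and unchanged leucine and phenylalanine don't mean the transporter is inactive. SLC7A5 (LAT1) is an exchanger, bringing one amino acid in for each one it sends out. In complete medium, the pools are probably already near a steady state set by the medium and by intracellular exchange substrates. More LAT1 speeds movement in both directions without necessarily changing those levels.

That is the likeliest explanation, but the extra protein may also not all be at the surface. LAT1 needs SLC3A2 (CD98hc) to get there, and whole-cell proteomics counts it wherever it sits. Faster consumption could also offset increased supply, mainly if the transduced cells are growing faster.

I'd work through it in this order:

1. Check SLC3A2 in the existing proteomics. A parallel rise supports more complete transporter, while a flat level raises the possibility that the partner is limiting.

2. Measure initial uptake, which is the deciding experiment. Give transduced and control cells 10 to 20 µM leucine with tritiated tracer in warm, sodium-free buffer for 15, 30, 60 and 120 seconds. Wash ice-cold and normalise to protein. Include 10 µM JPH203 to define the LAT1 component, or 10 mM BCH for system L overall. Avoid prolonged starvation beforehand, as it drains the substrates needed for exchange.

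3. If you prefer mass spectrometry, switch to medium containing carbon-13 leucine and sample from about 15 seconds to 10 minutes. Faster labelling of an unchanged pool would confirm increased exchange.

4. If uptake hasn't risen, check surface LAT1 by biotinylation, and coexpress SLC3A2 if it is low.

Even a working construct may give well under eightfold more uptake. To see whether that matters biologically, lower leucine to around 10 to 50 µM in medium with dialysed serum, then compare growth or S6K phosphorylation. DMEM contains about 800 µM leucine, several times the plasma level, which can easily hide an advantage.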